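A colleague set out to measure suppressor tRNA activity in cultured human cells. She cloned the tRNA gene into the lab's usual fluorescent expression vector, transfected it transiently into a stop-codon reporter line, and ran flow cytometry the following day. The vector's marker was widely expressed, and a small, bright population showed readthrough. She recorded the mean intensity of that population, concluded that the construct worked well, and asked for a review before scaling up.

Most people would first check the marker and the brightness of the responders, as she did. Both can look healthy after most responders have been lost. A strong Pol II cassette can inhibit a Pol III gene on the same plasmid, lowering the readthrough fraction severalfold, sometimes to a percent or two. Turning the cassette around is unlikely to restore it. She should proceed as follows.

1. Above all, give the tRNA its own plasmid and co-transfect the marker. Inspect the backbone for other Pol II units, including those for drug resistance.
2. If one plasmid is essential, try a weaker promoter on the marker.
3. Pilot the tRNA-only plasmid, the combined plasmid and the two-plasmid mixture at equal copy numbers, making up the mass with promoterless filler. Add a marker-only sample for background readthrough. Also add a combined plasmid with its Pol II cassette inactivated, which separates the effect of activity from that of size.
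4. Sample early, at around 12 hours, and at the intended endpoint, because the gap can widen. Report the reporter-positive percentage of all live cells, and list brightness separately.
5. Size the main experiment from that percentage, using cells to harvest = desired positive events/(positive fraction × recovery). Until the pilot is done, budget for about tenfold fewer positives from the combined plasmid than from tRNA alone, purely as a planning margin. Collecting 10,000 events at 1% positive and 50% recovery takes two million cells.

The pilot matters because the evidence covers only closely spaced promoters in one cell line during the first day, with tRNA output inferred from readthrough. The suggested cause, plasmid mislocalization within the nucleus, is unproven. She should confirm that the two-plasmid mixture matches tRNA alone before relying on it.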